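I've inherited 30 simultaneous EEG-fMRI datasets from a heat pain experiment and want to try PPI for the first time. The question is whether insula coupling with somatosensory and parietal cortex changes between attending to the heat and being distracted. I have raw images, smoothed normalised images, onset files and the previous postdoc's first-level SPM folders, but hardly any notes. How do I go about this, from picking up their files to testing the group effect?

I'd use generalised PPI (gPPI), which models each condition's coupling separately, through the gPPI toolbox for SPM.

- Start by loading each SPM.mat to recover the TR, conditions, regressors and image paths. Check onsets and units against your files, then reproduce the heat activation in a fresh folder. If you can't establish the preprocessing, redo it from raw.
- Inspect every mask.nii and mean EPI. EEG leads can dim parietal signal enough for SPM to exclude it, and one person's hole becomes the group's. If cortex is excluded but retains signal, lower the masking threshold from 0.8 to about 0.2 with an explicit brain mask and refit. Confirm that the new masks cover your regions, and later check whether coupling estimates track each person's dimming, which would suggest an artefact.
- Define a 6 mm insula sphere from independent coordinates or heat versus baseline across both conditions. Extract its eigenvariate, adjusted for an effects-of-interest F contrast.
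- Model all task regressors, the seed time course, one interaction per condition (formed after deconvolution), motion parameters, outlier volumes, and white matter and CSF signals.
- Take each person's attend minus distract interaction contrast into a one-sample t test, with small-volume FWE correction in predefined somatosensory and parietal regions.

Run one participant through before batching. CONN is a good alternative if you prefer a graphical interface or have several seeds. PPI has modest power, especially with brief events, so interpret a null cautiously, and remember that it doesn't establish direction of influence.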